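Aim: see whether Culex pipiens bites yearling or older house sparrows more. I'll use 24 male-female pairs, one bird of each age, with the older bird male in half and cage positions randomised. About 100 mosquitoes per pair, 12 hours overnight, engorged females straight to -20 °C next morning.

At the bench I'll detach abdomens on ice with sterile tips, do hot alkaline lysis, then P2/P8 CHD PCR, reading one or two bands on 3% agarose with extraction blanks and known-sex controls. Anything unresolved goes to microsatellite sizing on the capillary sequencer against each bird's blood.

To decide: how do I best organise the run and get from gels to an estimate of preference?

Since sex is your label for age, the main thing to consider is whether miscalls could favour one age. A mosquito that fed on both birds will usually show Z and W bands and be scored as a female meal, while W dropout in a weak sample does the reverse. Your design balances both errors, because the female is older in half the pairs. What remains is slight dilution: if roughly 10% of meals were mixed, a true 60% preference would read as about 59%. That doesn't justify genotyping everything.

Digestion could also cost you calls, but these meals are at most about 12 hours old and avian red cells are nucleated, so template should be plentiful. Failed reactions are worth repeating with diluted lysate to relieve haem inhibition.

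I'd go ahead as planned. Balance older-male and older-female pairs across nights, and mix both types on extraction plates. First run each bird's blood to confirm its sex and band separation, then include both sex controls and a blank on every gel. Score a clear Z alone as male and Z plus W as female, sending persistent failures and unusually faint W bands to microsatellites. For each pair, tabulate older, yearling, detected mixed and unresolved meals, reporting the last two separately. Fit older versus yearling counts in a binomial mixed model with a random intercept for pair and the older bird's sex coded as +0.5 or −0.5. The inverse logit of the intercept, with its 95% interval, estimates the older bird's share of meals, while the sex term absorbs sex preference and directional scoring bias. An interval above 0.5 indicates more feeding on older birds, and one below it indicates more feeding on yearlings.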